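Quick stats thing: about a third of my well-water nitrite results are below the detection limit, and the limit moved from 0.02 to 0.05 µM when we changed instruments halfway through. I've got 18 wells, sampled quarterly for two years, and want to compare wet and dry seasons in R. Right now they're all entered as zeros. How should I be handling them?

Treat them as left-censored values, known only to be below their limit. Zeros bias the results, and substituting half the limit builds in a false step at the instrument change.

1. Create `value`, holding the measurement or that sample's detection limit, and `cens`, holding "left" for nondetects and "none" otherwise.
2. Using brms, fit `brm(log(value) | cens(cens) ~ season + instrument + (1 | well), data = d)`. This handles both limits and repeated sampling, though instrument is confounded with year.
3. Exponentiate the season coefficient and its interval to get the ratio of seasonal geometric means.

For a simpler cross-check, classify every result as below or at least 0.05 µM and run a mixed logistic regression. Report the percentage censored in each season too.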